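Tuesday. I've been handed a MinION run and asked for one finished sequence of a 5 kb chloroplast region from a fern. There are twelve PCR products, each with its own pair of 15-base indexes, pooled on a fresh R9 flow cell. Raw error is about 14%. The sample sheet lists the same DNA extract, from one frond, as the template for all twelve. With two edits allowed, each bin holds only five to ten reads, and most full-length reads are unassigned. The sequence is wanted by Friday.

Most people would first turn the tolerance up to four edits and recover the unassigned reads. Is there any reason I shouldn't?

There would be if these were twelve different plants. At this error rate, indels and chance matches in flanking sequence can send reads to the wrong bin despite well-spaced tags, and polishing doesn't reliably outvote them. I would then hold at two edits, try three for bins under 30 reads, and resequence whatever stayed short.

But every tube got the same extract, and nothing else has been on that flow cell. A read that moves from bin 4 to bin 9 is still the same region of the same fern. Nobody wants the reactions compared, so I'll be merging the bins anyway. Loosening is fine.

Here is my plan.

1. I'll rerun the assignment at four edits, leaving the primer tolerance as its own setting, and merge all twelve bins. Each read should be counted once, even if it matches two index pairs.
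2. I'll filter by quality and for lengths near 5 kb, then trim the indexes and primers.
3. I'll count what remains. I want at least 100 reads in total, and I can add untagged full-length reads with both primer sites if I need more.
4. I'll cluster the reads and search the clusters against chloroplast references. Algae or moss on the frond might have amplified, and they would carry perfectly good indexes. Anything off target gets dropped.
5. I'll build a draft from the fern reads and polish it.
6. I'll rebuild from repeated random subsets at several depths to see whether the sequence settles. Agreement won't rule out systematic errors, so I'll inspect the homopolymers and compare with Sanger data from this plant if we have any.

I'm starting the four-edit job now.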